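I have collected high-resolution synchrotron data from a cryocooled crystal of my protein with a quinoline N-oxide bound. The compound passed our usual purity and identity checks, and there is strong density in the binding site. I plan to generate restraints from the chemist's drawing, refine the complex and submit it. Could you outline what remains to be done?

Locate the oxygen before choosing restraints. In quinoline N-oxides it can transfer to a ring carbon, probably forming the 2-quinolone, and your checks establish only what entered the drop. Radiation is the suspected cause, and the frequency is unknown.

Calculate an omit map without the ligand or site waters, establish the ring's orientation, and see where the oxygen attaches. If it appears on carbon, refine each isomer with its own restraints and compare local difference peaks, because either may score well overall. Submit the species you observe, reporting both added and modeled compounds. If the density cannot decide, use the supplied compound and state that limitation.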